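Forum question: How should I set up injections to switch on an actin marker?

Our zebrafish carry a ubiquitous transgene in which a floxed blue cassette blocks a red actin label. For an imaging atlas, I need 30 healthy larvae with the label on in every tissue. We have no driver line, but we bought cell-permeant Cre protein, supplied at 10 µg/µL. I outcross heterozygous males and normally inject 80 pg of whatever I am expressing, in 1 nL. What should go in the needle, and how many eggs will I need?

Best answer: The usual approach is to carry over a familiar mRNA dose, but 80 pg of TAT-Cre protein is more than ten times too little. You would probably get healthy blue fish with no visible recombination. The likely reason is that each mRNA is translated many times, while injected protein is never replaced. You need about 1 ng per embryo.

1. Work out the needle concentration. Dose in ng divided by volume in nL gives µg/µL, so load 1 µg/µL for your 1 nL drop. Confirm the stock concentration on the lot sheet, then mix 1 µL with 9 µL of ultrapure water on ice that morning.

2. If your calibration is uncertain, lean towards 2 ng. Dropping to 0.5 ng leaves most larvae mosaic, whereas the heavy losses, about half the embryos, come at around 10 ng.

3. Divide the larvae wanted by the product of the healthy fraction and the fully converted fraction. That product is about two thirds at 1 ng, so you need roughly 45 carriers. Allow 60 for safety, which means 120 eggs from your outcross.

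4. Inject into the cell at the one-cell stage. Filling the chorion does not work, despite the cell-penetrating tag. Keep uninjected and mock-injected siblings.

5. At four days, select larvae with even red expression and no blue. Mosaics are red too, so check both channels.

6. If the larvae are healthy but mostly mosaic, double the dose. Lower it if deaths and malformations clearly exceed those in the controls.

This guidance rests on one commercial lot and one reporter, and true doses may be up to twice the nominal ones. Nobody should assume a sharp safe limit between 1 and 10 ng. Since your locus is different, try 0.5, 1, 2 and 5 ng if you can, and keep whichever gives the most healthy, fully switched larvae per carrier injected.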